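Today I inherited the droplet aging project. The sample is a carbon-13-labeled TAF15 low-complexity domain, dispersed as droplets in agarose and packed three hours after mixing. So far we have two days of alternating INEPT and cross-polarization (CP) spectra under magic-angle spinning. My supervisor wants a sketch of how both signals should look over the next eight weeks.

These droplets could keep liquid interiors beneath solid shells, so I need two independent curves. I will draw CP starting above zero, since solid can form within hours, then growing to a plateau. INEPT will dip slightly, then rise with sharper lines, even beyond that plateau. A simple decay would miss the probable cause, which is faster tumbling of the remaining liquid protein. Results elsewhere are mixed, so I will check my sketch against weekly integrals, linewidths, and proton and carbon T2 values before reading any gain as more liquid.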